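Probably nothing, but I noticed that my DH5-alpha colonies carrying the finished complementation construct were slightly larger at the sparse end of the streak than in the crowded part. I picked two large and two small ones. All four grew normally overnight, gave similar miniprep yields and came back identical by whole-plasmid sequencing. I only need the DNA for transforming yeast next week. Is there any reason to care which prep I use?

No, any of the four will do. Colonies at the sparse end of a streak grow larger because they have fewer neighbors competing for nutrients. With normal overnight growth, similar yields and identical whole-plasmid sequences, you have no sign of a difference that matters.

Take whichever prep has the most DNA and keep the others at -20°C as backups. For a replicating plasmid, 100 to 500 ng is plenty in a standard lithium acetate transformation. Transform the empty vector alongside it so your complementation control is ready at the same time.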